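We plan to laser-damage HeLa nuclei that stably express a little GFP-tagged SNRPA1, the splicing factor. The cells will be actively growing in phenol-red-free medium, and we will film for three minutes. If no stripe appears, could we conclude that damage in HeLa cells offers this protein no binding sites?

Your readout relies on molecules that already have another partner, and whichever partner comes first can leave little for the second. On test strips that use one antibody twice, excess labelling antibody weakens the line, probably by covering the target before it can be captured.

Splicing may similarly get to your SNRPA1 first, making good binding sites look absent. In U2OS cells, low expression gives hardly any stripe, probably for want of free protein. I would suspect that in HeLa too.

Before concluding anything, try two- to fourfold higher expression. Also compare vehicle with one-hour treatments that inhibit transcription (50 μM DRB) or splicing (100 nM spliceostatin A). If the free pool is limiting, each should uncover a stripe.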